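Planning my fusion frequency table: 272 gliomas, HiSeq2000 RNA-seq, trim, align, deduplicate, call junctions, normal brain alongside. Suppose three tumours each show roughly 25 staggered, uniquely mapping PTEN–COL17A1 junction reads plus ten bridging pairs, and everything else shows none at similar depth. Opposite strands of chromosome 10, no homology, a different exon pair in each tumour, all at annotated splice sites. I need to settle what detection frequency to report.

If this entry turned out to be wrong despite clean normal brain, the likeliest culprit would be something confined to individual tumour libraries, such as template switching or chimeric ligation. But template switching favours shared sequence, and random ligation gives scattered, mostly single-molecule joins. Either would have to recreate one exact splice-site junction about 25 times in each of three libraries, and never elsewhere. That is very unlikely. Misalignment is similarly implausible given unique mapping, no homology and supporting bridging pairs.

Normal brain could also miss one positive sample contaminating two others and inflating your count. However, contamination or index misassignment would copy the same junction, and yours all differ. Separate rearrangements with different intronic breakpoints fit much better, particularly since opposite strands exclude ordinary read-through.

Report PTEN–COL17A1 fusion transcripts as detected in 3 of 272 gliomas, or 1.1% (exact 95% confidence interval roughly 0.2–3.2%), with none detected in normal brain. Count them as one recurrent gene pair and list the three exon junctions with their read support.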